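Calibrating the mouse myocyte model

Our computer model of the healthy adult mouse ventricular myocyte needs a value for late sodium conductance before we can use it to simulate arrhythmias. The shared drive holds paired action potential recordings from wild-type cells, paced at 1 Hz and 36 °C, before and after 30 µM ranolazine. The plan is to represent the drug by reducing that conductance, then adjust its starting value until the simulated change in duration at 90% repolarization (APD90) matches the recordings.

That fit would wrongly push the conductance toward zero, because 30 µM ranolazine prolongs mouse APD90 while inhibiting late sodium current.

1. Leave those drug responses out. Although the potassium current IKr is negligible in mice, ranolazine presumably affects other currents.
2. Record with 10 µM eleclazine instead. This more selective blocker shortens even wild-type APD90, suggesting that basal late current matters.
3. Measure fractional block in voltage clamp, so that you can impose it when fitting the shortening.
4. Check against time-matched vehicle, because evidence for these effects is limited.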